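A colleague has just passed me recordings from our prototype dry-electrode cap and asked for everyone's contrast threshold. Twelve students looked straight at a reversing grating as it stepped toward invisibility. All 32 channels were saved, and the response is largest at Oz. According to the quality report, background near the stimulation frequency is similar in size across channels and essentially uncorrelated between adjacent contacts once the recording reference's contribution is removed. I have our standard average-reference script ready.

Each channel adds together the evoked response, background shared with its neighbors, and its own contact noise. When shared background dominates around a focal Oz peak, a small occipital reference can improve detection by canceling it. My channels' noise is uncorrelated, though. Subtracting nearby sites would sacrifice signal with no common noise to remove, whereas averaging all 32 makes a quiet reference. I will run the standard script, calculate z against neighboring frequency bins at every contrast, and locate where each student's best electrode stops showing a consistent response.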